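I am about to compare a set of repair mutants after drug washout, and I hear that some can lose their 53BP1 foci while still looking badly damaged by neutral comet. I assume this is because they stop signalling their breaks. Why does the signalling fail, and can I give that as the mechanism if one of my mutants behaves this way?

Weak signalling is a plausible reason, but the mismatch does not establish it. In quiescent cells after camptothecin, TDP1 H263A looks milder than H493R by foci and worse by comet. That comet ranking involves twice as much drug, however, so the difference might come from dose.

Remove that variable in your panel. Give every line, including those that lose foci, one treatment, and run both assays untreated, at washout and at 24 hours. Wherever tails remain without foci, report persistent breaks without assigning a mechanism, and rank by comet.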